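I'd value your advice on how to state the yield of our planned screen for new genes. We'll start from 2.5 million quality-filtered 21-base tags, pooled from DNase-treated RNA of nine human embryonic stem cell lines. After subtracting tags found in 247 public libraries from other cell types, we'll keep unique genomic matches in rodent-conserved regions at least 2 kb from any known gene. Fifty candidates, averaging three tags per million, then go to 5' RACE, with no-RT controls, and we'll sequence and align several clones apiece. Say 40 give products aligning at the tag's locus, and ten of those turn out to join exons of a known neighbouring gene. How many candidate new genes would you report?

I picture myself as one of these transcripts, present at roughly a copy per cell. While my colony is washed and lifted, minutes pass, too few for differentiation, and lysis then fixes my abundance. Stress could induce me, but I would still be a real transcript. Could I instead be leftover DNA? I would have to survive DNase and amplify only when reverse transcriptase was present, which is unlikely.

If feeders were used, could I be mouse RNA, favoured by the conservation filter? My 21 bases might pass as human, but my much longer RACE sequence should expose me on comparison with both genomes.

My most vulnerable moment comes during extraction and copying. If I break or the enzyme stops early, I could be a known gene's long tail that looks independent. Ten products do reveal such links, so a few more may be hidden. That matters for proving independence, but is unlikely to erase most candidates.

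I would report 30 candidate new genes, 60% of those tested, merging any that share a transcript. I would list the other ten as extensions or new isoforms of known genes, and ten as unconfirmed. Full-length structures would be needed to drop the word "candidate".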